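Reading each released nicotinamide as one finished peptide can make the enzyme Sirt4 look much more productive than it is. A hydroxymethylglutaryl peptide also prompts the enzyme to split its cofactor unproductively, releasing extra nicotinamide. Leaving the peptide out as a blank removes that side reaction too, so it goes uncorrected.

Sludge tests can similarly exaggerate how much polymer microbes consume. They score all carbon leaving solution as degraded, although some fragments probably cling to sludge or glass after the early check for sticking. Both methods equate what has been used up with a single outcome.

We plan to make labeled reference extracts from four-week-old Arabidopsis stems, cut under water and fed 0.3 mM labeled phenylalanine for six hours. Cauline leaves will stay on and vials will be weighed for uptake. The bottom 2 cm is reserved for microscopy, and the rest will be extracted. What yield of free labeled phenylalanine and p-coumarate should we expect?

A forecast from uptake would again equate disappearance with one outcome. Absorbed label corresponds to spent cofactor or missing carbon, and our soluble compounds are only a sliver of it. Unfed lignification rates resemble the incomplete blank, since supplying phenylalanine appears to stimulate its consumption. We would promise far more material than we could deliver.

Expect only a few nmol of free labeled phenylalanine per gram fresh weight. Both labeled compounds are about 20–30 times less concentrated above the piece reserved for microscopy, though their native pools are uniform. That lignifying piece probably removes label from the rising sap.

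1. Use uptake only as an upper bound.
2. Rinse pilot stems and assay consecutive 2 cm segments, calibrating phenylalanine over about 0.2–100 nmol/g.
3. Feed separate stems for microscopy, freeing the bases for extraction.
4. Pool about ten basal segments per extract, and size the batch from their measured content.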